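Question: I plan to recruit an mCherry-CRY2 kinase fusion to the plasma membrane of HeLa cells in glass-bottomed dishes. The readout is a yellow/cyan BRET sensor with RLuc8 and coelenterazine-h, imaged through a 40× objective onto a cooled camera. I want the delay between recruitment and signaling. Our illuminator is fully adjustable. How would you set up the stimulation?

Best answer: Bear in mind that your trigger and your indicator meet in the same cell. If one alters the other, the change gets recorded as biology. In fly feeding tests, papaverine somehow makes a blue food dye less visible, so flies that ate it can be scored as avoiding it.

Your troublesome pairing is blue light and luciferase. It is natural to aim near CRY2's absorption peak, but several seconds around 440 nm reversibly reduce RLuc8/coelenterazine-h emission. Cyan drops and the ratio rises for up to two minutes, so you could report almost no delay when there really is one.

Use a single 100 ms pulse at 490 nm, in a band narrow enough to keep out 440 nm. That still activates signaling while sparing the reporter. Focus using mCherry, start at about 55 µW/cm², and adjust to the lowest dose giving reliable membrane recruitment. Finally, deliver that pulse to sensor-only cells with substrate present and check for a flat ratio, since a dark control cannot expose this problem.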